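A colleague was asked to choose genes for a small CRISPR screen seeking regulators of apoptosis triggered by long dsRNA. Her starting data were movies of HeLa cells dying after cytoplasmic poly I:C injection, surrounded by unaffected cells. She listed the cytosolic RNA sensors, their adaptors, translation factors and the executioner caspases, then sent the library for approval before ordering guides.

Add TRIF, TLR3, cFLIP and caspase 8, and test the endosomal contribution before ordering. Inject wild-type, PKR-null, TRIF-null and double-null cells, following each from 3 to 24 hours. Include wild-type cells pretreated for six hours with 20 µM chloroquine or 20 mM ammonium chloride.

Unaffected bystanders cannot exclude endosomal sensing within an injected cell. In HeLa, fast and complete killing requires TRIF and acidified endosomes too, because their signal turns deadly once PKR depletes cFLIP, the brake on caspase 8. The proposed library would miss that branch.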